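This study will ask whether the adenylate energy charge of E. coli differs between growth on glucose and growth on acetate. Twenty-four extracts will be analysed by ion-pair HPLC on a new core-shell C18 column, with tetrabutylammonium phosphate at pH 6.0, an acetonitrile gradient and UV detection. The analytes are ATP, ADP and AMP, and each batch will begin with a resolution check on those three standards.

Each nucleotide leaves the column at a characteristic time and absorbs UV light in proportion to its amount, so a resolved peak gives a concentration through its calibration curve.

That relationship becomes hard to use for ppGpp in E. coli extracts. Its peak splits after 30–50 runs on at least one C18 packing, and although EDTA washing restores the shape, quantification needs a separate anion-exchange run. Our analytes, however, are the three adenylates, which ion-pair C18 quantifies well. No ppGpp value enters the result.

We will quench and extract all cultures identically, calibrate each adenylate separately, and inject samples in random order. A mixed standard every ten injections will confirm resolution and response. For each culture, we will calculate energy charge as ([ATP] + 0.5[ADP])/([ATP] + [ADP] + [AMP]). The difference between carbon sources will be reported with a 95% confidence interval, treating independent cultures as replicates.

Column performance will be judged on the adenylate standards, and each extract will receive the usual single C18 run.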